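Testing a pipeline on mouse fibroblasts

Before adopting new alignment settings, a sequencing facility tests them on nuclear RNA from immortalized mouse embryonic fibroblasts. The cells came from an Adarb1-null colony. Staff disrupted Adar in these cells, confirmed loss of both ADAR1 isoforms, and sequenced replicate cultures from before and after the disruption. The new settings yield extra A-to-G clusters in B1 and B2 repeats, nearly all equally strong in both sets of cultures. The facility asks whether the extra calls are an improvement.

They are not, and the usual reading of shared calls as errors applies. That reading fails when an ADAR1 knockout retains ADAR2, whose activity on intronic repeats can make a sensitive pipeline look imprecise. These fibroblasts came from Adarb1-null animals and never had functional ADAR2. Disrupting Adar has thus already produced the double knockout against which false calls should be judged.

Score the old and new settings alike. For each sufficiently covered cluster found in the starting cells, calculate the G fraction, G/(A+G), before and after disruption. Treat a drop of 85% or more as confirmation, a steady value as a false call, and a partial drop as undecided. Then compare the confirmed and false totals. Settings that add almost exclusively steady clusters lower precision, so the facility should keep its old ones.

Laboratories have had mixed results on residual editing in knockouts, which makes one routine check worthwhile. Run discovery on the disrupted cells alone and verify that editing-type clusters are no more common than C-to-T and G-to-A clusters.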